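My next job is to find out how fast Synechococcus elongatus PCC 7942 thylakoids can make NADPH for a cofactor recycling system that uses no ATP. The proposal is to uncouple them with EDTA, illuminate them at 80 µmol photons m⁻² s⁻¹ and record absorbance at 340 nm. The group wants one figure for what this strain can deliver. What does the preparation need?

A rate taken straight after EDTA could sell this strain short. In Synechocystis PCC6803 at 50 µmol photons m⁻² s⁻¹, removing F1 improves NADPH output by only about a third, and membranes treated at 10 mM lack the phycobilisomes they need to gather light. Replacing those antennae roughly doubles their rate. My organism and lamp both differ, so I can borrow the recipe as a starting point but must measure my own gain.

I'll give the membranes an hour in 10 mM EDTA at 4 °C, sonicate on ice and wash twice into buffer with 10 mM MgCl₂. Each milliliter of the binding mixture will hold 5 µg chlorophyll and purified phycobilisomes amounting to 18 µg phycocyanin and 9 µg allophycocyanin. After 20 dark minutes at room temperature, I'll pellet the membranes and discard the unbound material.

My check will be stripped and unstripped samples, each with and without antennae, since isolation alone can deplete them. I'll choose the figure for the group once I have all four A340 slopes.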